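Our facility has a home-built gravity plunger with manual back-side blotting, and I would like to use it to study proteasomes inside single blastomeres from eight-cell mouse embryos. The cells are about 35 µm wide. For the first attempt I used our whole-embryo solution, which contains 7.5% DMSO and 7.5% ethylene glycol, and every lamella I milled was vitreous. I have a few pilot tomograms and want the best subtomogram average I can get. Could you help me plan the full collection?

Before scaling up, find out how little cryoprotectant your plunger needs. Your solution suits an 80 µm embryo and is probably about three times too strong for these cells. The extra solute makes proteins stand out less and align less accurately, even though the ice looks perfect.

Such blastomeres can vitrify reliably at 2.33% each of DMSO and ethylene glycol, while 1.75% of each falls short. Your instrument may cool differently, so bracket that value.

1. Make final solutions in KSOM with 1.75%, 2.33% and 3.5% of each agent. Keep your pilot images for reference.
2. Strip the zona with about 10 seconds in acidic Tyrode's solution, followed by five KSOM washes.
3. Give the embryos up to 2 minutes at 37°C in PBS containing 0.5% trypsin and 1 mM EDTA.
4. Rinse quickly five times in PBS containing 4% BSA and 0.5 mM EDTA, and separate the cells there with a 50 µm pipette.
5. Equilibrate for 3 minutes at 1.75% of each agent, then for 3 minutes in the test solution.
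6. Load 2–3 µL onto glow-discharged 200-mesh gold R2/2 grids. Keep the cells apart, because clusters vitrify poorly.
7. Start with a blot of about 6 seconds, as near to 25°C and 95% humidity as you can manage. Plunge into ethane, aiming for ten minutes or less from the start of dissociation.
8. Mill cells from several grids per dose and look for crystalline reflections. **Adopt the lowest dose that is consistently vitreous.** Extend the series downward if all pass, or upward if all fail.

The gain from lowering the dose alone has not been established, so compare your own images at equal thickness and defocus. Also plot 1/d² against ln N, for resolution d and particle count N. The slope is 2/B, so steeper is better, and extrapolation gives your collection target. Finally, confirm that reaggregated cells form blastocysts and that your average agrees with an intact-cell map.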